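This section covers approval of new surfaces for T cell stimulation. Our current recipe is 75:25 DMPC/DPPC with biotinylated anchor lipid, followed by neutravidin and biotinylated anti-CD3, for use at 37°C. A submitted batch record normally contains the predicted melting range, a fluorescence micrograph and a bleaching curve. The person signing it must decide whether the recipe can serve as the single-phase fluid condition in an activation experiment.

1. Prepare the recipe, neighbouring ratios and pure DMPC as the fluid standard. Keep support, anchor fraction, temperature and protein fluorescence alike, since these affect the comparison.

2. Above all, image by atomic force microscopy both before coupling and after an hour with protein, using 3 µm fields at 37°C. Neutravidin appears able to induce gel nanodomains slightly above the predicted melting range, so bare lipid cannot certify the finished surface.

3. Briefly bleach a disc on each sample. Divide regained intensity by lost intensity for the mobile fraction, and calculate D = 0.224 × radius²/half-time. Both are needed because submicroscopic islands permit even brightness and total recovery.

4. Plot both against composition. A repeatable dip below the fluid plateau in D alone suggests obstacles, whereas a fall in both indicates that the fluid is disconnecting.

5. Scan the coated standard, and warm and recool any patchy sample, because protein clusters can resemble gel.

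6. Approve only recipes well inside the plateau that stay free of domains. Locate that boundary yourself, as the evidence covers just one lipid pair and linker.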